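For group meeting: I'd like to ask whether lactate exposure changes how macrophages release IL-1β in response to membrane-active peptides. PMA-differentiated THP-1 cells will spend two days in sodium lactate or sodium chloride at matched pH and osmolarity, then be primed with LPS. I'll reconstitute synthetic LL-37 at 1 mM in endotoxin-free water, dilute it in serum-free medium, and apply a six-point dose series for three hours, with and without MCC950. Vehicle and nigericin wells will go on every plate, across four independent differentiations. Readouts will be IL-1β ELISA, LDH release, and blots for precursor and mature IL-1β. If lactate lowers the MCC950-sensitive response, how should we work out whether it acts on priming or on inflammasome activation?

A smaller MCC950-sensitive response could mean that the cells had less precursor to process, assembled fewer inflammasomes, or were simply less healthy. Salt and acidity are unlikely explanations because we have matched both. LL-37 can neutralise LPS, but it arrives after priming, so that should matter little. At high doses it may lyse cells and spill precursor that the ELISA partly detects, although LDH, MCC950 and the blots should expose that. Four differentiations with controls on every plate give us reasonable protection against batch effects.

The harder problem is that our endpoint comes after both steps. Precursor left in the cells at three hours reflects what was made minus what was cleaved or leaked, so it is an unreliable measure of priming. We need to know what the cells held when the peptide arrived. Less pro-IL-1β or NLRP3 at that moment would support a priming effect, though it would not exclude an additional effect downstream.

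Nigericin already helps with the rest. If its response is preserved while the LL-37 response falls, we would suspect something upstream and specific to the peptide, such as membrane susceptibility, bearing in mind that a saturating nigericin dose could hide a modest shared defect. MCC950-sensitive LDH release is also informative, because pyroptosis does not need pro-IL-1β. If it holds steady while IL-1β falls, precursor supply is the likely limit. If both fall despite normal starting protein levels, activation is more likely, although we could not separate that from post-translational licensing of NLRP3.

We should run the experiment as designed, adding only sister wells lysed at the end of LPS priming and blotted for pro-IL-1β and NLRP3 against total protein. Read alongside nigericin and LDH, those lysates should tell us which step deserves the follow-up.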